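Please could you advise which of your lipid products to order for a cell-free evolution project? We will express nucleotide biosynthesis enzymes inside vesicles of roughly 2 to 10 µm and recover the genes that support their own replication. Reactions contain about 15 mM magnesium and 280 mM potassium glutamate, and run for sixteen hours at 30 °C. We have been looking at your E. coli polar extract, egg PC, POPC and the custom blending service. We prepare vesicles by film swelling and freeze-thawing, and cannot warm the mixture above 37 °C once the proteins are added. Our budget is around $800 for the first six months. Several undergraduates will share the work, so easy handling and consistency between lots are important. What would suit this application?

I'd order a custom blend of DOPC, DOPE, DOPG, 18:1 cardiolipin and cholesterol at 35:25.2:8.4:1.4:30 mol%. It stays fluid on ice and supports PURE expression and DNA replication. Cholesterol tightens packing, which matters because nucleotide products may leak despite their charge and let inactive neighbours replicate. I'm not the supplier, so request a quote for 100 to 200 mg in small ampoules, including some without cholesterol. If that exceeds $800, buy the components and have one person mix a shared batch.

Treat 30% as a starting point, since it only partly suppresses cross-feeding. With each blend, incubate separately prepared active and inactive vesicles alone and mixed 1:1, with DNase outside. Extra inactive DNA in the mixture by qPCR indicates cross-feeding. Keep the blend that enriches best with adequate yield.

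Of the stock products, POPC is the best alternative, being consistent and less prone to oxidation, ideally with 10 to 20 mol% POPG and the same cholesterol. Egg PC is fine for practice, but both it and E. coli polar extract vary between lots, and the extract is more likely to aggregate at 15 mM magnesium.

Flat films swell poorly in this much salt, so dry about 2 mg of lipid with 5 mg of rhamnose (added in methanol) onto 0.6 g of 200 to 300 µm glass beads. Use 10 to 12 mg of beads per 20 µL reaction, swelling for an hour in the cold before freeze-thawing.

Store lipids under argon at −20 °C, and let them reach room temperature before opening. Cholesterol-containing beads keep only about two days frozen, so have one person make fresh single-use portions, sparing the students the chloroform. Check each lipid batch with a sixteen-hour fluorescent protein expression before committing a library.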